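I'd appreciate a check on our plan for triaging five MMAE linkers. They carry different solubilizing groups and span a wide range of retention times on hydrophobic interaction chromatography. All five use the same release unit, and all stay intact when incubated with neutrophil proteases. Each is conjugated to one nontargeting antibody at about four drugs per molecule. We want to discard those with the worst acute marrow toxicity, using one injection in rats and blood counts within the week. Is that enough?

Yes, the ordinary single-dose screen suits this question. It can mislead when you compare linkers of similar hydrophobicity that differ in cleavage by neutrophil proteases, because that injury seems to accumulate and calls for four weekly doses with a late readout. All five of yours resist those enzymes. They differ in hydrophobicity, which is what early marrow injury appears to track, so go ahead.

1. Confirm drug loading for each batch, and check that aggregates and residual free drug are low.
2. Rank nonspecific binding. Put fluorescently tagged conjugates into plasma, keep them at 37 °C for 96 hours, and read the high-molecular-weight signal by size-exclusion chromatography.
3. Randomize rats to vehicle or one of the five conjugates. Three per group can expose large differences, while five or six will help with closer candidates.
4. Give one intravenous injection at the same dose for every conjugate. A reasonable level is 10 mg/kg, but hydrophobic conjugates can severely deplete marrow at that dose. Start with a few animals on your most hydrophobic candidate, and lower the common dose if needed.
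5. Count reticulocytes and neutrophils on days 5 and 8, taking the injection as day 1. The earlier sample catches a dip that may already be recovering by the later one.
6. Necropsy on day 8, and score the myeloid and erythroid compartments in sternum and femur.
7. Rank the candidates by suppression relative to vehicle, and drop the worst.

Expect the stickier conjugates, broadly, to cause more reticulocyte loss. The relationship is imperfect, so plot your counts against retention time and plasma binding, and examine clearance for any outlier. If several candidates drive counts to the floor, a lower dose will separate them better. The survivors will get routine repeat-dose toxicology during development, but this triage needs no extension.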